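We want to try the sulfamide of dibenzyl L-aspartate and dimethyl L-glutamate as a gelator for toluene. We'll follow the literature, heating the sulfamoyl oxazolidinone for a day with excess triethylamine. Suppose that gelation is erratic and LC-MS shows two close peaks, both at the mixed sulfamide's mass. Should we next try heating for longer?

Best answer: Most people would suspect symmetrical byproducts, but those would have different masses from your mixed product. Consider instead how long your molecules sit with something reactive. Given time, a reagent finds slower targets and makes near copies of what you wanted. Protein chemists see this when a cysteine-labelling dye, left overnight, ends up on amines and still gives a plausible probe.

Your slower targets are probably the α-hydrogens, whose reversible removal would scramble configuration. More heating would then worsen matters, and you might abandon a good gelator after testing only mixtures.

Diastereomers can form under the literature conditions, though the evidence is limited, so expect that the carbon signals may be doubled and don't write off the second set. Change routes. Heat dimethyl glutamate hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride for 24 hours, with no base. Combine the crude sulfamoyl chloride with 1.1 equivalents of aspartate salt in ice-cold dichloromethane, add about 2.1 equivalents of triethylamine, and stir for 30 minutes at room temperature. See whether the second peak falls before retesting gelation.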